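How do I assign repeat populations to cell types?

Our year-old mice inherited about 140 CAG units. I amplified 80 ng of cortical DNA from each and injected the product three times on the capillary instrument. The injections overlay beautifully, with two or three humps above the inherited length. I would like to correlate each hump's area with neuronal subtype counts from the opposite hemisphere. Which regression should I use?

Your three injections share one PCR, so their agreement tests only the instrument. Expanded humps can change position and height between reactions even at this input, possibly because few templates amplify. Evidence is thin, so check your own DNA before regressing anything.

Run at least three to five independent PCRs per mouse. Normalize by total area, fit Gaussians and match peaks across reactions. Report each peak's mean position, height and area, their standard deviations, and its detection count. Regress only recurring peaks. If few recur, use the averaged trace's expanded fraction.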